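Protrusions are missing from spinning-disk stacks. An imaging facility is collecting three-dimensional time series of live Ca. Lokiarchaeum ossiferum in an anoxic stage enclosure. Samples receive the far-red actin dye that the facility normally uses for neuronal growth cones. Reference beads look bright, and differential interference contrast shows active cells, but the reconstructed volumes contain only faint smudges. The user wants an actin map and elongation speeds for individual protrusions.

Read the dye's label before raising laser power. Success in neurons does not carry over to this archaeon, which FastAct_X and SiR-actin stain very weakly. Substitute original SPY650-FastAct, diluted 1:1,000 into the culture, and allow three hours or more in the anaerobically sealed chamber. Then build the actin map at the lowest 640 nm power that shows protrusions. Expect labelled protrusions to elongate at around half their normal pace. Because that factor is uncertain, obtain native speeds directly from an unstained portion of the culture, using differential interference contrast.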